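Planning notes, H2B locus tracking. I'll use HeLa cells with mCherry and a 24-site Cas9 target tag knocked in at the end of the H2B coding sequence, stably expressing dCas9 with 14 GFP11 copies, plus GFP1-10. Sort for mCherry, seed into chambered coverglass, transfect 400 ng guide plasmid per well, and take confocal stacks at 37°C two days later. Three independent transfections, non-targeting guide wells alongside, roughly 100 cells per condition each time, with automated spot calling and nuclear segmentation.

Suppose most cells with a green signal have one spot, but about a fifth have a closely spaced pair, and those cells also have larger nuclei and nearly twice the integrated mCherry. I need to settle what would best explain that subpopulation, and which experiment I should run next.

Let's put the three observations together. Replication gives us two adjacent copies of the tag, nuclei grow through interphase, and H2B roughly doubles along with DNA. A fifth of cells is also a reasonable share for late S and G2 in HeLa.

What else could differ between these cells and the single-spot ones? A second tagged allele could double mCherry, and doubled ploidy could enlarge the nucleus too. But independent chromosomes would usually sit micrometres apart, so neither readily explains consistently close pairs.

Would measurement error cancel between the groups? Background does not quite cancel, because a larger nuclear mask collects more of it. However, it would have to dominate the red signal to mimic a doubling, which is unlikely in sorted H2B-mCherry cells, and it would not create green pairs.

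Our best explanation is therefore sister chromatids in late S or G2, with some replicated cells still showing one unresolved spot. Next we should run gentle time-lapse imaging through mitosis, taking stacks roughly every 15 to 20 minutes for a day. Paired-spot cells should divide sooner than most single-spot cells, and each daughter should inherit one spot and about half the mCherry. Separate insertions would instead give each daughter two spots.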